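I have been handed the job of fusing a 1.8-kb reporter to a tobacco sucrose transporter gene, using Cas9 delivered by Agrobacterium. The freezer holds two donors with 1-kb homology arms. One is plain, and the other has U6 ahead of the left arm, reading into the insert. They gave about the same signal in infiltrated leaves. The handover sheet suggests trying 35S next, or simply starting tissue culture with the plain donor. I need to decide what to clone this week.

What does that flat signal rule out? It covers only U6 at that end, facing that way. The same promoter at the other end can give a severalfold gain. I am tempted to blame early polymerase III termination, but the aim is to open the duplex, which may not need a complete transcript. So 35S can wait, and so can the plain donor, which could leave me with no stable lines.

I will clone a third, matched donor with U6 outside the right arm, reading backward, antisense to the insert. Each whole module needs flanking guide sites for release from the T-DNA, and the reporter must be in frame and contain an intron. I will infiltrate all three with identical nuclease and guides, read them after two days, and divide by the plain donor's activity, in at least three independent experiments.

The evidence for the right end is narrow and the mechanism unproven, so my own ratios will pick the winner. In regenerants, I will sequence both junctions from outside the arms, then check full-length insertion and segregation.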